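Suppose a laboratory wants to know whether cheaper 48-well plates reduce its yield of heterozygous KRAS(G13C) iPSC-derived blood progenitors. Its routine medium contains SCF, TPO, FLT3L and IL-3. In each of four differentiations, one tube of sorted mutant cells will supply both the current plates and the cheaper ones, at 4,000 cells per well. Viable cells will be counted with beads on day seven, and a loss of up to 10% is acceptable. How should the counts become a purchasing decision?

Both kinds of plate are filled from the same tube, so the arms share their genotype and their starting mixture of progenitors.

Cytokine choice matters when these mutants are ranked against isogenic wild type. They cycle more and die less in SCF plus FLT3L but yield fewer cells with IL-3, a result that differs between labs and needs checking by anyone comparing genotypes. Here no genotypes are compared. Whether that reversal comes from disturbed signaling or from which progenitors are sorted, both arms start out alike, and the ordinary paired comparison in routine medium is right.

Begin with the count. The cytometer samples the same fraction of cells and beads, so the number of viable cells in a well is

N = (viable cell events / bead events) × beads added.

Average the replicate wells for each plate type within a differentiation. That average is the product of the input, the expansion G of that batch in routine medium, and a plate factor P:

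N = 4,000 × G × P, apart from random error.

The effects of the mutation, the cytokines and the batch all sit in G. Because G is common to both arms, division removes it:

R = N(cheaper) / N(current) = P(cheaper) / P(current).

Errors in growth tend to be proportional, so take d = ln R for each differentiation. Calculate the mean m and standard deviation s of the four values. The standard error is s/2, and with three degrees of freedom the 95% confidence interval is

m ± 3.18 × s/2.

Exponentiate m and both limits to obtain the relative yield and its interval. An acceptable loss of 10% corresponds to a ratio of 0.90. Run the comparison in the four-cytokine medium as planned, and buy the cheaper plates if the lower limit exceeds 0.90.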